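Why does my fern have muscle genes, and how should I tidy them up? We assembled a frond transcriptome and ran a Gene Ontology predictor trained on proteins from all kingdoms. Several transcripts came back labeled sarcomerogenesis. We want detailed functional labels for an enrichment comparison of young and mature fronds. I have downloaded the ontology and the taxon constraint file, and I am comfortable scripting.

Most people would first delete every term barred from plants, together with its descendants and regulators. That also takes out real botany, because some broad terms were written for animals while plant curators used the terms attached to them. Regulation of vasculature development, relevant to frond veins, is used in plants even though the process it regulates has been limited to vertebrates.

Work from the bottom up instead.

1. Seed your list with experimentally supported terms from all green plants. This breadth matters greatly, as ferns alone have far too few.
2. Include plant-only terms, even unused ones.
3. Take every ancestor, storing which seed brought it in.
4. Flag and count the constraint violations, then judge each from its underlying annotations. Genuine plant processes survive even under a forbidden parent. Effects on other organisms survive if you care about them. Throw out annotations that seem to be computational despite a manual evidence code, and redo step 3.
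5. Deal with animal ancestors that valid seeds drag along. You can hide them in reports or traverse only "is a" and "part of" edges. Both options are plausible but unvalidated.
6. Convert each unlisted prediction to the most specific listed ancestor along each upward route, preserving the original label.

That last step rescues your muscle hits. Sarcomerogenesis becomes actomyosin structure organization, among other terms, which is a reasonable hypothesis for a fern and considerably more specific than the plant slim would offer. Treat your enrichment background the same way.

Afterward, audit both sides. Account for each experimental annotation that disappeared, and find the annotation responsible for each animal term that remains. Look through the rejected terms for sound plant functions nobody has annotated yet, and put back those you need.

This has not been shown to raise prediction accuracy. To find out whether it does for you, compare both versions on held-out experimental annotations.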